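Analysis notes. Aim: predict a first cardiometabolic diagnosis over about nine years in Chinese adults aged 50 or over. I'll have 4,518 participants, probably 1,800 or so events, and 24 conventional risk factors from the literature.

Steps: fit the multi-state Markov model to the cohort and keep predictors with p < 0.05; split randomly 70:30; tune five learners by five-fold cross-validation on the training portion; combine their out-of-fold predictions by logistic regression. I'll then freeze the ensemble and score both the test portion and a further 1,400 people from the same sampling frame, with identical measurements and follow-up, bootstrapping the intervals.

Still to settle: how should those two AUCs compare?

The two AUCs should be about the same. Both sets come from one sampling frame, share measurements and follow-up, and are scored by the same frozen ensemble.

One asymmetry needs sizing up. The predictors are screened before the split, so the test portion's outcomes help choose them, whereas the further 1,400 people contribute nothing. That could flatter the test AUC. For the effect to be substantial, though, I would need many candidates relative to events, so that chance associations could make up much of the model. Here I have 24 established risk factors and about 1,800 events, or 75 events per candidate. Strong predictors will pass with or without the test participants. Only a few borderline ones could change status, and those add very little discrimination. Their coefficients, the tuning and the stacking weights are all learned from the training portion anyway. My rough estimate of the optimism is a few thousandths of an AUC unit at most.

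Sampling noise is much larger. The test portion will contain about 1,355 people and 540 events, and the further sample about 560 events. Assuming an AUC near 0.70, each estimate has a standard error of roughly 0.015, giving a 95% interval of about ±0.03. The difference between two independent estimates has a standard error of roughly 0.02, so gaps of up to about 0.04 are compatible with chance. The leak would be invisible against that.

I'll keep the pipeline as planned and report both AUCs with their bootstrap intervals, plus an interval for the difference. I expect them to agree within sampling error, typically differing by 0.01 to 0.02, with either one coming out higher. Both will be fair estimates of discrimination in this population.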